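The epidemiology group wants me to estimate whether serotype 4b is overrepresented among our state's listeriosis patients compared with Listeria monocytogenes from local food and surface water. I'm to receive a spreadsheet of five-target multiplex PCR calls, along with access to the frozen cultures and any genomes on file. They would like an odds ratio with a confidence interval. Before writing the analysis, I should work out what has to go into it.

I should verify the 1/2b calls before calculating anything, because some may belong in my 4b count. ST782, a 4b member of hypervirulent clonal complex 2, lacks LMOf2365_1900 and gives an ordinary 1/2b profile. Certain 1/2a strains give it too, so I can't simply relabel suspects as 4b. These mismatches occur in both clinical and water isolates, which means either side of my ratio could shift. With no established error rate, I have no correction factor to apply.

I'll keep the original profiles and add a serotype column. Anything independently placed in an established 1/2b clone, like ST5, stands. For other 1/2b profiles with genomes, I'll use core-genome multilocus sequence typing and cluster them with references of known serotype. The software's PCR-serogroup output would only repeat the mistake. Cultures without genomes will go for O and H serology, starting with patient isolates and continuing through water and food.

I'll calculate the odds ratio from the corrected assignments and list any leftovers separately as "1/2b PCR profile, serotype unconfirmed."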